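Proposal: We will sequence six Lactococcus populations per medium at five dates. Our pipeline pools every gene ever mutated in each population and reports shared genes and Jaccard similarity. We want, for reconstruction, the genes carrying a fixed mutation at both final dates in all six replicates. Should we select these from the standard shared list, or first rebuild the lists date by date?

Review: Pooled overlap scores invite caution, because an incidental difference between groups can move a score. In vision experiments, one judgement can outscore another probably just because its categories separate visible items from invisible ones.

Here, private mutations detected once would swell the Jaccard denominator, making the medium with more of them look less parallel despite frequency cutoffs or chance correction. A comparison of similarity would need running with and without them.

But your answer never uses that denominator. Every qualifying gene must be on the shared list, and no fleeting call can meet your fixation criterion. Use the standard list as your candidates, and keep those whose variant calls show fixation at both final dates in all six replicates.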